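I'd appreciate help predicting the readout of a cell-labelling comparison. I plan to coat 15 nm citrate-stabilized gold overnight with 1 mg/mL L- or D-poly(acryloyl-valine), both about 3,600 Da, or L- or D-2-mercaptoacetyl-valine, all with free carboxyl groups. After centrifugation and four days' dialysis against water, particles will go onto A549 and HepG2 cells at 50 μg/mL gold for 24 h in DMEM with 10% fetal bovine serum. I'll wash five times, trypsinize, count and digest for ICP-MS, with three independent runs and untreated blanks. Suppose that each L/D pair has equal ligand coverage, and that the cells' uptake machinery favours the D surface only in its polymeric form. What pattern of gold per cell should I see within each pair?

ICP-MS measures the gold remaining with the cells after washing, and because all four preparations share a 15 nm core, gold per cell is proportional to particles per cell. Within each pair, the coatings are mirror images with the same size, coverage and carboxylate content. They should therefore give essentially the same charge, hydrodynamic diameter and intrinsic colloidal stability, and reach the cells at similar rates. A difference within a pair requires an interaction with something chiral, such as the uptake machinery you describe.

The point worth weighing is that digestion counts particles stuck to the outside of cells as well as those inside. A large background shared by L and D would pull their ratio towards one. To hide the preference, however, it would have to dominate the total. These negatively charged particles should adhere only modestly in serum, the cells have 24 hours to accumulate them internally, and five washes followed by trypsinization remove much of the loosely bound material. Any remainder might trim the ratio, but is unlikely to erase it and would not reverse it.

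The polymer and small-molecule coatings can differ from each other in thickness, stability and protein adsorption, so your premise does not predict which pair has the greater overall uptake. Likewise, A549 and HepG2 may differ in both total gold and the strength of their preference. Calculate D:L within each pair, cell line and run, then summarise across the three runs.

In both lines, you should see more gold per cell with poly(acryloyl-D-valine) than with poly(acryloyl-L-valine), giving a D:L ratio above one whose size the experiment will establish. The D- and L-mercaptoacetyl-valine particles should give the same gold per cell within experimental scatter, a ratio near one, and all four should lie well above the untreated blanks.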